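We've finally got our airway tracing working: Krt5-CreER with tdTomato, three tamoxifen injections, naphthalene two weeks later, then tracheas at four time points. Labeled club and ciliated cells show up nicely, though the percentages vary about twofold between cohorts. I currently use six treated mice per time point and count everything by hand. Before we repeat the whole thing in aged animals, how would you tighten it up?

Your design is sound, and I'd focus on injury severity, the likeliest source of that twofold spread.

1. Give fresh naphthalene at the same morning hour, and analyze sexes separately because females are more susceptible. Record weight loss and confirm club cell depletion in extra mice at day 2 or 3.

2. Normalize to each animal's basal labeling, and extend washout to three weeks at both ages.

3. Include three uninjured and three no-tamoxifen mice per age, since leak accumulates.

4. Count blind at fixed cartilage levels, separating dorsal from ventral. QuPath will save time once validated against your hand counts.

5. Keep six per time point, add about 25% spare aged mice, and run young animals alongside.

Pilot the naphthalene dose first, because heavier old mice may tolerate it poorly.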